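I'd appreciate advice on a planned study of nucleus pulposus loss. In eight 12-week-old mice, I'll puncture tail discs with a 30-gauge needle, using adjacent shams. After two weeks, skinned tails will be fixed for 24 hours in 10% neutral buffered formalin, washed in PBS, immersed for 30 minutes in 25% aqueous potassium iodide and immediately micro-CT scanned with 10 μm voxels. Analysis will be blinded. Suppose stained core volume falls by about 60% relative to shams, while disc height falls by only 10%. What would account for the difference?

The scan detects iodide in accessible tissue water. Proteoglycan repels anions, but 25% potassium iodide is about 1.5 M, enough to screen most of that charge. The bright core therefore chiefly represents the highly hydrated nucleus, and it should shrink if that tissue is expelled or replaced by denser fibrous material.

Incomplete penetration could also shrink the stained core. However, with a rough tissue diffusion coefficient of 0.0005 to 0.001 mm²/s and a disc radius below 1 mm, substantial entry takes minutes to a few tens of minutes. Moreover, a puncture should ease entry. If the nucleus were intact and diffusion limiting, punctured discs would stain as well as shams or better, which is the opposite of the result.

A fixed threshold could exaggerate the loss if the remaining nucleus were merely dimmer. That could shift the percentage, but it would itself reflect altered tissue, and a core tens of voxels across is too large for edge effects to explain 60%. A 30-gauge needle, about 0.3 mm wide, is comparable to the height of the disc, so major extrusion is expected.

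The likeliest explanation is real loss of hydrated nucleus pulposus, with the annulus and repair tissue still holding the lightly loaded vertebrae apart. Height is only one dimension of the whole disc: a core retaining 90% of its height and two-thirds of its diameter has 40% of its volume. The two results are thus compatible, with core volume the more sensitive measure. Histology would distinguish an emptied nucleus from fibrous replacement.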